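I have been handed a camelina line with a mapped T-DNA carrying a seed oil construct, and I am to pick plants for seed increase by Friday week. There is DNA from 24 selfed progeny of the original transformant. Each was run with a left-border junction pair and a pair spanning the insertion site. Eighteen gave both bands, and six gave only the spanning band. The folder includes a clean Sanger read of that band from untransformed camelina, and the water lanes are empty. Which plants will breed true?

These bands arise from whichever templates the primers can copy in each plant. Camelina is hexaploid, so my site probably has two homeologs. While an intact target is present, its perfect match can outcompete them. In a homozygote, both target copies are too long to amplify, and a homeolog may supply a band of the same size. Neither the wild-type read nor the water lane tests that situation, so my eighteen are only provisionally hemizygous.

With disomic inheritance, a third of carriers should be homozygous. The chance of none is (2/3)^18, under 0.1%, so simply sowing more seed is a poor plan.

First I will align the site with its homeologs and paralogs, checking for distinguishing bases at the primers' 3' ends and inside the amplicon. I will also try the right junction and note whether it fails.

Then comes the deciding step: I will sequence the spanning band from the two-band plants themselves, and compare it with each homeolog and the genomic part of the junction product.

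Consistent homeolog bases would mark a probable homozygote. In that case I will redesign the primers with more 3' mismatches to the homeologs, widening the interval if needed. Suspected homozygotes must lose the band while hemizygous siblings keep it. One homozygote will become my negative control, and as long as it stays blank under the same conditions, I can stop sequencing.

Target bases would support hemizygosity. If all eighteen read that way, I should suspect the insertion itself, particularly if the right junction fails. A lethal deletion or rearrangement would be plausible but unproven. I would ask for another line and stop assuming Mendelian ratios for this one.

Before the seed increase, I will run the junction PCR on about 16 unselected selfed offspring of each chosen plant. A normal hemizygote gives at least one negative 99% of the time, and a homozygote gives none. Marker resistance will not do, since another insertion could supply it.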